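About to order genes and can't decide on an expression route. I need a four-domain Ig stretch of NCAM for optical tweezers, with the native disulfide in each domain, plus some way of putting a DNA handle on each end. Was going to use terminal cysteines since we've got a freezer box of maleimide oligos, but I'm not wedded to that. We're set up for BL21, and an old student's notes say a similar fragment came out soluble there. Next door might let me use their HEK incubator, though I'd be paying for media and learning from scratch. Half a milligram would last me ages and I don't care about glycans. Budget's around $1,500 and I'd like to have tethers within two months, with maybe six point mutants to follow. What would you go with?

I'd use BL21 with a CyDisCo helper plasmid (Erv1p and PDI), and put a ybbR tag at each end. That suits your budget and six mutants. Plain BL21 can give soluble Ig domains with their buried cysteines still reduced and hard to oxidize afterward, while terminal cysteines invite mispairing.

1. Request the helper plasmid now and order only the wild type, with short linkers and a His tag. Make the mutants by PCR.
2. Grow 1 to 2 L, induce with 0.2 mM IPTG overnight at 20 °C, and purify by nickel and size exclusion without reductant.
3. Check intact mass after denaturing with NEM. You want 8 Da below the reduced mass and no adducts. Confirm pairing by peptide mapping.
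4. React your maleimide oligos with excess coenzyme A and purify them. Couple using roughly 5 µM protein, 20 µM oligo, 5 µM Sfp and 10 mM magnesium chloride at pH 7.5 for two hours at room temperature. Isolate the doubly labeled product and attach your long handles.

SHuffle at 25 to 30 °C is a reasonable substitute if the plasmid is delayed. If you lack oxidized monomer by week four, switch to HEK secretion with a signal peptide. It's the surest route to native disulfides, and paying your neighbors for one transfection beats learning on a deadline.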